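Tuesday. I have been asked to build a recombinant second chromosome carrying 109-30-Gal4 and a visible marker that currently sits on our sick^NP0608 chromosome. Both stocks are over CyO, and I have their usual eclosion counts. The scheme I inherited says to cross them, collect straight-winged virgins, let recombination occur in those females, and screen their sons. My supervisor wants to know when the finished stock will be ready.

Everything depends on those virgins, so will they exist? The driver is itself an insertion in *sickie* (*sick*), and it fails to complement the lethal NP0608 allele. I have to treat this as crossing two *sick* mutants. That takes the straight-winged share from a third to practically nothing, leaving me no mothers in which to get recombination.

I can check one vial for escapers, which haven't been ruled out, but I won't base a deadline on them. I'll get the marker on a chromosome with normal *sick*, pilot that cross, and then give a date.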